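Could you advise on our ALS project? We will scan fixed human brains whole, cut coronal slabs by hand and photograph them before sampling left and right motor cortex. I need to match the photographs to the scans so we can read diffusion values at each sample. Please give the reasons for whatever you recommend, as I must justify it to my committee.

After rigid, affine and in-plane fitting, optimize all three displacement components simultaneously, leaving room for depth shifts of 6.5 mm or more. The reason is established: these faces generally match curved MRI surfaces, which in-plane warps cannot follow.

Inspect gray-white contours on each side and medially. One bilateral fit typically suffices. Separate hemisphere fits have looked better where the interhemispheric fissure had closed, but on very little evidence, judged by eye. Hemispheres sliding during cutting is only one possible explanation.

Keep the bilateral result unless local mismatches remain; then try separate fits, blend and recheck.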